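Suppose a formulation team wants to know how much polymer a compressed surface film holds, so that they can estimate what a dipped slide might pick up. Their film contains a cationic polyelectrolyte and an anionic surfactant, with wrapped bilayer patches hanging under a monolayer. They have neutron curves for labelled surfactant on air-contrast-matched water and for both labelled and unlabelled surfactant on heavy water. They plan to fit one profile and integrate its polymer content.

Every isotopic contrast is a different sample, and these samples need not build the same structures below the monolayer. Two can agree on around forty percent coverage while labelled surfactant on heavy water shows nothing detectable there.

Now, that last contrast barely sees a deuterated bilayer. It mainly sees polymer, the very thing our team wants to count. Force one profile on all three curves, and the program may distort the polymer layers to reach a compromise that describes none of the films.

So simulate each curve first, from no patches to more than you expect. Removing patches means removing their underlying polymer too, while leaving the polymer on the monolayer. Then fit with common chains, headgroups, bound polymer and thicknesses, letting the two patch volume fractions differ between contrasts and reach zero. Keep that freedom only if it clearly improves on the fully common fit. If it does, integrate the polymer separately and quote a loading for each composition.

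We don't know how widely this happens, or why. Ellipsometry and repeat films at each composition would help the team check their own mixture.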